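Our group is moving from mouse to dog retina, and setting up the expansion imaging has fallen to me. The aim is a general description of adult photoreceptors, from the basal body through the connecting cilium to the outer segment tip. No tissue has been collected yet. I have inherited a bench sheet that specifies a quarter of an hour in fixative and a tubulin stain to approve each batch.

A rushed first batch would present torn, ballooned outer segments as canine anatomy, and I would approve it because the cilia looked normal. Fifteen minutes probably does too little to hold those membrane stacks together.

So I am rewriting the sheet. Eyecups will spend 3 hours in 4% paraformaldehyde, followed by 24 hours in 2%, before I take any punches. The expected penalty doesn't really apply, since expansion stays near fourfold and centrin and CEP290 keep their positions. I will anchor and gel unfrozen neural retina, and insist on 90 minutes of SDS denaturation at 95°C, because I have no assurance that less works after this fixation.

Batch approval needs rewriting too. Rods stained for rhodopsin and cones stained for cone arrestin must resemble their unexpanded counterparts. As an independent test, the ratio of final to original gel diameter should approach 4.2.

These times are a starting point resting on limited visual evidence. If an antibody looks faint, I will try it on matched tissue under both schedules before interpreting its absence.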